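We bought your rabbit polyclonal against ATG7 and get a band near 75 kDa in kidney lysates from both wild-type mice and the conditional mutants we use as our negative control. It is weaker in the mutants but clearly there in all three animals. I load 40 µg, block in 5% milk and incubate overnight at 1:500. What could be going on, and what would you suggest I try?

The likeliest explanation is that the band is real ATG7 from cells your Cre doesn't reach. ATG7 runs at about 75 to 78 kDa, and whole kidney contains many cell types that express it. A tubule-specific driver leaves other nephron segments, vessels and interstitium intact, while a podocyte driver would barely change the total. A weaker band in all three mutants is what I'd expect.

Incomplete recombination could add to this, particularly with a tamoxifen-inducible line. Check for the recombined allele by PCR on kidney DNA, and review the induction schedule, allowing a couple of weeks after the last dose for the protein to clear. The less likely possibility is a cross-reacting protein of similar size underneath the real band.

The quickest way to separate these is to run your samples beside a complete null, such as validated Atg7 knockout MEFs, with matched wild-type cells. If that lane is blank at the same exposure, your residual kidney band is very probably ATG7. A good siRNA knockdown or a second antibody against a different region is a reasonable substitute.

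If the band persists in the null, try 20 µg of lysate and the primary at 1:1,000 and 1:2,000, with three 10 minute TBST washes. Your milk block is fine. Include a secondary-only strip, and if that is clean but the null still shows the band, send us the images and lot number so we can look into it.

To demonstrate deletion in your mice, enrich for the targeted cells, using isolated tubules, glomeruli or sorted cells as appropriate. For a proximal tubule driver, simply dissecting the cortex can help. It is also worth probing your existing lysates for p62 and LC3, using a 15% gel for LC3. Loss of ATG7 should raise p62 and LC3-I and reduce LC3-II, although unaffected cells will dilute those changes. Staining sections for p62 alongside a cell-type marker will show where autophagy has been lost.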